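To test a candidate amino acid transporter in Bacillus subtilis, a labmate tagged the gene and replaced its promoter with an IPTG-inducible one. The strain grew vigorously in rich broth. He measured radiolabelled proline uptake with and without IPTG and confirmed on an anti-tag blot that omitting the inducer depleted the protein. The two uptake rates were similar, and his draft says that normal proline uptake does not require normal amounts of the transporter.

The draft's claim does not follow, because normal uptake was never measured. The induced promoter may supply too little protein, or the tag may disable it. Both cultures would then transport poorly and still give a ratio near one. Rich broth can conceal this by offering other sources of proline.

He should repeat the assay beside the unmodified parent, with both strains at the same growth phase, with and without IPTG. From initial uptake per cell, he should first calculate B = induced strain / parent with IPTG, and then W = uninduced strain / induced strain. If IPTG leaves the parent unchanged, B × W gives the fraction of normal uptake remaining. Each estimate needs a confidence interval.

His sentence is justified only if both ratios are near one. If B is low, he should write that the strain was already impaired and that removing IPTG made no detectable further difference. A tag-only strain and an antibody against the native transporter would help locate the fault, and a deletion would test the gene's contribution.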